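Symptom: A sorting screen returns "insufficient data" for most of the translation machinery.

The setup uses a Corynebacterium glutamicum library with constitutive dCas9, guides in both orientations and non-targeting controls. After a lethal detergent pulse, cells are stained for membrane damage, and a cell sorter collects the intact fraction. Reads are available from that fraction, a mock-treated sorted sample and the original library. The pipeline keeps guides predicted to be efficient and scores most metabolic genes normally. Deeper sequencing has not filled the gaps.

Explanation: Efficient guides pair with the coding strand. When they target ribosomal genes, their carriers are lost during growth, long before sorting, so extra reads cannot help. The filter then removes the informative guides, which pair with the template strand. These lower expression only a little, but for highly dosage-sensitive genes that is enough to give a viable cell with a phenotype.

Corrective steps:

1. Turn off the efficiency filter and annotate each guide's strand. Treat template-strand guides as a separate set of partial loss-of-function alleles. Never merge them with strong guides or add them to the controls.

2. From frequencies, compute growth fitness as log2(mock/original) and response as log2(treated intact/mock).

3. Find the mock count below which replicates diverge. Wherever two or more coding-strand guides exceed it, use those.

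4. For essential genes with no usable strong guides, score the template-strand set and mark the result as mild knockdown. Report flat results as unresolved.

5. Average responses per gene and compute Z = (gene mean − non-targeting mean)/non-targeting standard deviation. Run Mann-Whitney tests against the controls and adjust for multiple comparisons.

6. Display template-strand responses by functional class. A histogram of all of them will be dominated by inactive guides.

What to expect: Ribosomal guides should move toward the intact fraction as a group, with a modest growth cost supporting real knockdown. Other essential genes may differ, since repression of cell wall synthesis or DNA replication often sensitizes cells. Protection has direct support only for antibiotics in one species, so its size under detergent needs measuring.

Verification: An intact membrane does not prove viability, and extra doublings in the mock sample can make slow growers look enriched. Build inducible knockdowns, preferably of genes at the ends of operons, and tune them to about 50–90% of control fitness without detergent. Then count colonies before and after the pulse.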